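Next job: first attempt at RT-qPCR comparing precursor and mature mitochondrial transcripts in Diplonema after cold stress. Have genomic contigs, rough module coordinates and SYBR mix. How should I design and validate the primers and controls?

Start by aligning mature transcripts to your contigs to fix module boundaries and editing sites. Dense editing can make module ends look like flank, so where transcript sequence goes unmatched, extend both neighbouring modules, allowing A-to-I (read as G) and C-to-U changes. For precursors, pair a module primer with one in its transcribed flank, avoiding sequence shared between chromosomes. For mature RNA, amplify across joins using the edited sequence, remembering that partly joined intermediates also count. Aim for 80 to 150 bp, melting temperatures near 60°C and 300 nM primers.

Reverse transcribe 500 ng of DNase-treated RNA with random hexamers, since oligo(dT) biases against precursors. Include no-template wells and no-RT controls for every sample, ideally at least five cycles later, because abundant mitochondrial DNA mimics precursors.

Require single melt peaks, sequenced products and 90 to 110% efficiency across five dilutions. Use at least three cultures per condition, time-matched controls and two nuclear references verified as stable in cold.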